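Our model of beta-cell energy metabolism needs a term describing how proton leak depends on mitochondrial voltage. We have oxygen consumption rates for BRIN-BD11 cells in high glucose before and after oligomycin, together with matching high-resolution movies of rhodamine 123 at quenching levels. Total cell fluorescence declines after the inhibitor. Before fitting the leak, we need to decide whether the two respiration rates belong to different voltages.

Ordinarily, that decline is assigned to higher voltage, but oligomycin can darken mitochondria at unchanged voltage, which would distort your leak term.

Light adds, so with mitochondrial share w, fractional changes obey δtotal = w·δmito + (1 − w)·δcytosol. Since w exceeds 0.9, slight mitochondrial darkening swamps the informative cytosolic term.

Choosing nuclear pixels verified as mitochondria-free throughout brings w near zero. Use their unfiltered, background-corrected signal relative to baseline, and obtain δmito by spatial high-pass filtering. If mitochondria darken but nuclei do not, the movies justify no voltage increase. Millivolts require calibrated, nonquenching TMRM.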